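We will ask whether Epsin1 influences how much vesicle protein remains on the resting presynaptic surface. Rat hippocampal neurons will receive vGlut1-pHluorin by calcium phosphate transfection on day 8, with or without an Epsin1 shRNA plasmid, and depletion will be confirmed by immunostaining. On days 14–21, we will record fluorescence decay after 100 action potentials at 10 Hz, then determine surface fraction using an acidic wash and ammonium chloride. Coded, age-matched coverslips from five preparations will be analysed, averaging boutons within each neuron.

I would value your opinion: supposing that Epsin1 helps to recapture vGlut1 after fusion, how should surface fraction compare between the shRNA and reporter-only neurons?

The acid wash quenches pHluorin facing the bath, while ammonium chloride reveals the reporter hidden in acidic compartments. Surface fraction is the acid-sensitive signal divided by the total, so it largely cancels differences in bouton size and expression. Poorly acidified vesicles would brighten the baseline, but a brief wash with an impermeant buffer such as MES should not count them as surface protein. If Epsin1 played no part, both the fractions and the decays should match.

One thing that could mimic a resting increase is reporter left over from your stimulus train, particularly if knockdown slows retrieval. That would matter if the wash came within a minute or so. Even with a decay constant of roughly 30 seconds, however, less than 1% of the response remains after three minutes, so waiting for the prestimulus baseline deals with it.

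The shRNA could also silence another gene, which Epsin1 staining would not reveal. To mislead you, that gene would have to affect vesicle recycling enough to mimic or oppose Epsin1 loss. This is possible with a single hairpin, but there is no particular reason to expect it here, and it does not alter the prediction. Rescue with shRNA-resistant Epsin1 would secure the attribution.

I would expect a higher surface fraction in the shRNA neurons, along with slower decay after the train. Spontaneous release and network activity deliver vGlut1 to the membrane throughout the days of knockdown, and less efficient recapture shifts the balance towards the surface. Controls usually hold only a few percent of this reporter there, so the rise may be just a few percentage points and will need careful background subtraction. A mild defect could be largely cleared during rest, so an unchanged fraction with slower decay would still be compatible with a role in recapture.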